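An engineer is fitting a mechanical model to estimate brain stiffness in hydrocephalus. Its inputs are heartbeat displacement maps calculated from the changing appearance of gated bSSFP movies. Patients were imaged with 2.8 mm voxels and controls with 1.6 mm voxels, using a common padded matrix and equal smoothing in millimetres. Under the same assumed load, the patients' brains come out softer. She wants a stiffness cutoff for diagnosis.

1. What else could explain the softness?

Voxels above about 1.8 mm can inflate phase-based optical flow displacements, which the model translates into lower stiffness.

2. Shouldn't larger voxels average motion away?

They need not. Brightness fluctuations where tissue and fluid mix may register as movement. That cause is unproven, but equal matrices and smoothing do not prevent the bias.

3. What should precede choosing a cutoff?

She should reacquire patients at 1.6 mm and refit, since no correction factor exists. Repeatedly scanning one volunteer at both resolutions would check for bias.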